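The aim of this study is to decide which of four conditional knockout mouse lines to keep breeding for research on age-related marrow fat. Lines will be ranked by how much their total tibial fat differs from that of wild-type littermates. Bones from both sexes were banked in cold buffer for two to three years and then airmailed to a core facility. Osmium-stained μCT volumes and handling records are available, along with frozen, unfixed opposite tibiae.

Ranking will use only tibiae with an intact cortex. Banked, flown bones can split proximally and lose marrow, so including every scan could conceal a true phenotype or promote a line that simply suffered more damage. Distal signal will not serve as an acceptance criterion, because it is preserved in such bones.

Before segmentation, an assessor unaware of genotype will inspect transverse slices and designate as ruptured any bone showing a wall breach with absent or extruding marrow. Rupture frequencies will be listed by line, genotype, sex and handling, since the causes remain uncertain.

Fat will be quantified at a fixed threshold on either side of the tibia-fibula junction. Within each sex and genotype, we will check whether ruptured specimens have lower proximal and total values but comparable distal values. They will be displayed separately, without numerical correction.

Each line's score will be the knockout mean minus the littermate mean for intact bones, calculated by sex. A line lacking intact bones in either group will remain unranked and will not be discontinued on a null result. Adipoq and Fabp4 qPCR on the frozen tibiae will provide supporting evidence.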